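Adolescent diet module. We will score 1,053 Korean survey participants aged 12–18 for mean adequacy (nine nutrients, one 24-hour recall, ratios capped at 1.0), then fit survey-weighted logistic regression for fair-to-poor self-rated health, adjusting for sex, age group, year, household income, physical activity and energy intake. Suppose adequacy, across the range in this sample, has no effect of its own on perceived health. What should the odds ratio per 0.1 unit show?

If adequacy has no effect of its own, the odds ratio will depart systematically from 1 only if something outside the model links diet to perceived health. Psychological state is a reasonable candidate, since stressed or depressed adolescents may both eat worse and rate their health lower.

That bias needs both links to be substantial. Mood probably matters a good deal for self-rated health, but its link to your score should be weak. Much of its effect on adequacy comes through skipped meals and eating less, which energy adjustment largely absorbs, and much of the remaining variation in a single recall reflects what someone happened to eat that day. As a rough illustration, suppose distress multiplies the odds of fair-to-poor health by 2.5 and becomes two or three percentage points less common with each 0.1 of adequacy. That would shift the odds ratio only to about 0.97 or 0.98. To produce 0.85, distress would have to fall by nearly 20 percentage points per step, which is implausibly steep after your adjustments.

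The cap could also matter, because it bunches well-fed participants near the top, and energy adjustment narrows the usable spread further. Under your assumption, this costs precision without creating an association. If the remaining standard deviation is roughly 0.1 and 30–40% report fair-to-poor health, the standard error of the log odds ratio would be around 0.07–0.08, allowing for a moderate survey design effect.

You should expect an odds ratio close to 1.0 per 0.1 unit, with a 95% confidence interval of very roughly 0.86 to 1.16 if the estimate lands on the null. Omitted mood might pull it down by a few hundredths, but that is smaller than the sampling error and unlikely to create a convincing protective association.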